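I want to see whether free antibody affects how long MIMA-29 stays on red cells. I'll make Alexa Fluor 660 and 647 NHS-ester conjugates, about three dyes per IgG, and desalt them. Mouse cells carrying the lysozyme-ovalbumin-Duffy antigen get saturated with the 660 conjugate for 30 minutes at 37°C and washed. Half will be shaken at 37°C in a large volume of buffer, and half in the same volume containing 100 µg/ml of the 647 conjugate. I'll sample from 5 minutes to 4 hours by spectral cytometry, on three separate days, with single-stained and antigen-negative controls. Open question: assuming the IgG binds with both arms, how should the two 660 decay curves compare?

A bivalently bound IgG leaves a cell only when its second arm releases before the first has reattached. In buffer, a released arm remains tethered beside available antigen and usually rebinds, so the antibody stays much longer than either arm would alone. Free antibody can occupy the vacated site, leaving the original IgG held by one arm and much more likely to escape.

The main question is whether there is enough competitor. At 100 µg/ml, IgG is roughly 0.7 µM, probably below the effective local concentration of a tethered arm, so it will not win every contest. However, arms release repeatedly, and competitor also fills neighbouring sites, so replacement can accumulate over four hours. Its extent depends on the single-arm off-rate and on antigen spacing and mobility.

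The dyes could also distort the comparison. Their spectra overlap substantially, and incoming 647 could spill into the 660 estimate or transfer energy to nearby 660. Single-stained controls address the overlap, while energy transfer requires very close neighbours and would tend to preserve 660 signal. Neither is likely to manufacture a large acceleration, and a mixture of known proportions would check the unmixing.

The 660 curve should therefore fall faster with the 647 conjugate present, with a reciprocal rise in 647, while the buffer curve declines slowly or stays nearly flat. The curves should start together and diverge, although the fold difference cannot be predicted. The buffer curve reflects retention through avidity, and the competitor curve moves towards the faster single-arm dissociation rate without necessarily reaching it.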